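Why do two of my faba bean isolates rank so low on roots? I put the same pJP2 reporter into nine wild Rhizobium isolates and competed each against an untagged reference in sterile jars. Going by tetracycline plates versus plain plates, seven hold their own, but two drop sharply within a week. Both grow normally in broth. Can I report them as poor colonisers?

Not yet, because they may be thriving without their plasmid. Even with RK2 par genes, perhaps a quarter of wild isolates lose such vectors. That estimate rests on limited evidence, and normal growth excludes nothing, so check all nine.

Grow each alone, unselected, for about 20 generations and separately on beans until your harvest day. Spread on plain agar, then patch 100 or more colonies onto tetracycline. Wherever patches fail, fingerprint the sensitive colonies from that competition and return your isolate's colonies to its tally. Patching alone cannot distinguish them from the reference.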